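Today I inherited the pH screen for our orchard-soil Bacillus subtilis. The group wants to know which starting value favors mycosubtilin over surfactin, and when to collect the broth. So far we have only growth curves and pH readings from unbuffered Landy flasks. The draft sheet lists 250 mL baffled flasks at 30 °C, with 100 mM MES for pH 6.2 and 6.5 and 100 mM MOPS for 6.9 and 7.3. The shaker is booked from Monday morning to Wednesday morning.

The MES has to go first. At that strength it can cost around five-sixths of the mycosubtilin, and I would end up blaming acidity. Blending would only spread the risk. I will put 100 mM MOPS (20.9 g/L free acid) in all four media, adjust them at 30 °C, filter them, and keep an unbuffered control. Slightly greater drift is acceptable, though 6.2 will be weakly buffered and would need a reactor to hold it.

I also need the shaker for longer. Surfactin may take off only after Wednesday, and mycosubtilin can decline once growth stops. I will follow pH, biomass and both compounds every 12 hours until at least Thursday morning, carrying on if titers are increasing. Then I can choose pH and collection time from titer, specific productivity and product ratio, with the pH traces alongside.

I cannot assume every strain reacts to MES, since the evidence is limited. Paired MES and MOPS flasks at 6.5 would check ours, followed by pH-controlled runs with and without MES if they disagree.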